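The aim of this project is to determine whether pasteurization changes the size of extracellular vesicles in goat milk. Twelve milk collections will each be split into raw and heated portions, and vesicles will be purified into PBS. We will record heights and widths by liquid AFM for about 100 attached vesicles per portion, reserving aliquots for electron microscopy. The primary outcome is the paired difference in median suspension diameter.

Primary measurements will use mica treated with poly-L-lysine and then glutaraldehyde. We will avoid EDC/NHS on carboxyl/methyl monolayers, which, despite lacking a polycation, can retain fewer, flatter vesicles and roughly halve their estimated diameter. We will calculate size as (D²H)^(1/3) from height H and tip-corrected diameter D, but this cannot correct for rupture or selective capture. Because support for this choice is limited, both portions will be checked against electron microscopy. Sparse coverage with missing large vesicles will trigger repetition on another surface before any treatment effect is estimated.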